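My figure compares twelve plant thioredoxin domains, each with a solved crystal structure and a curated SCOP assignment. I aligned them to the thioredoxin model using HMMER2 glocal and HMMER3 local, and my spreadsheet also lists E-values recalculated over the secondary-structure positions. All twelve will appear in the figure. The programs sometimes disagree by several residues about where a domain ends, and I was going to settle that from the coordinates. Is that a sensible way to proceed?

Every one of your domains already has a structural assignment, so no E-value is deciding what gets included. Go ahead and use the coordinates.

Separate calibration matters when fold-critical scores are used to accept or reject uncertain matches. In that setting, HMMER3 local's reported false hits tend to appear more convincing than HMMER2 glocal's, and a common threshold lets through unequal fractions of them. Your set contains no wrong-superfamily candidates to screen out, and a calibration would not move any boundary.

Superpose the twelve structures and identify the first and last secondary-structure elements of the shared fold. Map both programs' endpoints onto each chain, taking care over differences between sequence numbering and structure numbering. Then choose boundaries that keep those elements whole, following the same rule for every protein.

Small disagreements are expected, because glocal alignment spans the entire model while local alignment can omit weakly matching ends. Mark any terminal residues that are unresolved in the crystals, and state in the legend that the boundaries came from the structures.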